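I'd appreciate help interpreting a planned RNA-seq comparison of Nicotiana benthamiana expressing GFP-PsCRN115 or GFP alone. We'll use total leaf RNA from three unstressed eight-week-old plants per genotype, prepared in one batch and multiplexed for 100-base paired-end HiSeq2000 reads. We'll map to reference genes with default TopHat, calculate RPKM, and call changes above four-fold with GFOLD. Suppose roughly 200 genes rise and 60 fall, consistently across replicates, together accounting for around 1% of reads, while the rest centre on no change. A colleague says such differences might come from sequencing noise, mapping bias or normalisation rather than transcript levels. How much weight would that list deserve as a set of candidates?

I would ask how each proposed artefact could produce a four-fold difference that repeats across plants. Counting noise can do that for a gene with a handful of reads, but GFOLD discounts poorly supported ratios, and noise would seldom point the same way across replicates. Preparing one batch and multiplexing it also leaves little room for technical differences to follow genotype.

RPKM can mislead when abundant transcripts take over much of one library. Here the changed genes account for around 1% of reads, so the resulting distortion is roughly 1%, nowhere near four-fold. A scaling error would also move all genes together, whereas the rest centre on no change.

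Mapping deserves a moment because N. benthamiana is an allotetraploid with many similar gene copies. Both genotypes share a background and a reference, however, so mapping biases should largely cancel in the ratio. Reads from a truly induced gene may be credited to its close relative, which would blur the identity of some entries without inventing the underlying change.

I would therefore give the list substantial weight as a set of candidates. Most entries probably reflect real differences in transcript abundance between these plants, and your colleague's mechanisms are too small or too symmetrical to explain the pattern. I would prioritise well-covered genes and use copy-specific RT-qPCR in independent lines to tie the changes to PsCRN115, remembering that the list will include indirect responses as well as any direct targets.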